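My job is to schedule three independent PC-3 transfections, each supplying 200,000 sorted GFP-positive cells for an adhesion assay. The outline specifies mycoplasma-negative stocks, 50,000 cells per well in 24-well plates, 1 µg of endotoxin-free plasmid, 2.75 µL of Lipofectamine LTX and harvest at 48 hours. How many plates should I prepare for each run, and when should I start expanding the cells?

Contamination is the usual worry with transfection yields, but the stocks are mycoplasma-negative and the DNA is endotoxin-free. What bothers me is that all my arithmetic would rest on one heavy dose, as though more input guaranteed more product. Hard driving can bring opposing processes into play. I remember that yeast gene arrays can gain fewer repeats from two strong Cas9 nicks than from a strong and a moderate one, possibly because coincident breaks spoil repair.

My heavy input is plasmid, and the opposition is probably PC-3's response to foreign DNA. At 1 µg I should expect only about 40% positives, so I'd be growing extra cells just to discard them.

This line does better on far less: around 70% positive at 0.1 µg, with less interferon transcript. That could spare roughly two wells in five, if it holds for our construct.

So the first calendar entry is a pilot, with triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg. Every well gets 2.75 µL of lipid, and none gets carrier, which might restore the provocation. At 48 hours I'll count viable green cells per well and take the lowest dose on the plateau. That yield, with a margin for sorting losses, will fix the plate count and expansion date.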